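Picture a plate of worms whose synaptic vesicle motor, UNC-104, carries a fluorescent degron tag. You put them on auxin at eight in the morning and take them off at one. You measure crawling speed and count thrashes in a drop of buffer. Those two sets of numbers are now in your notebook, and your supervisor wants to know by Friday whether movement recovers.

Now, when did the depletion end? You want to say one o'clock, but that is only when the exposure ended. The worm still has to rebuild the motor, which might take days.

And when did the behaviour respond? Possibly many hours after the protein went, with a separate delay for each gait. Suppose thrashing takes twelve hours to falter. At one o'clock it looks healthy. If the motor is still scarce that evening, thrashing may collapse on a perfectly clean plate, and remain poor while crawling mends. Treating one o'clock as the low point would get the direction wrong.

So your first experiment is to leave auxin on and find when each gait fails, sampling from roughly one hour to twenty-four. Stagger the starts to keep testing ages equal. Use the stage you actually care about, because larvae and adults can fail in opposite orders, and don't bet on the harder exercise going first.

Then repeat your pulse. Measure fluorescence and both gaits at removal, the next day and the day after, always beside age-matched controls.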